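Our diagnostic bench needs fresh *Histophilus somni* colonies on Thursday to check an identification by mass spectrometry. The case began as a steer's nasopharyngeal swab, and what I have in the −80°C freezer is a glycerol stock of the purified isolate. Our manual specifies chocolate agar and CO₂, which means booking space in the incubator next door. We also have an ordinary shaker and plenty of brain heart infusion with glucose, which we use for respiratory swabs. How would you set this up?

Book the CO₂ incubator and use chocolate agar, as your manual says.

Textbook requirements can wrongly rule out *H. somni* when the inoculum is a whole swab, from which it can multiply in aerated glucose broth. Host material or neighboring bacteria may support it there, although that explanation is untested. Your vial holds a purified isolate, which is exactly what the textbook requirements describe.

On Monday, working under your usual containment procedures, scrape a little frozen stock onto a prewarmed plate without letting the vial thaw. Streak for single colonies and incubate promptly at 35–37°C in 5–10% CO₂. Inspect the plate at 24 hours and again at 48, since recovery from freezing can be slow and the colonies are small.

On Wednesday, check that the growth is uniform and subculture one well-separated colony under the same conditions. Use that fresh plate for Thursday's identification, alongside your normal instrument control. If nothing grows, check the plates and the gas supply, then try a backup vial.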